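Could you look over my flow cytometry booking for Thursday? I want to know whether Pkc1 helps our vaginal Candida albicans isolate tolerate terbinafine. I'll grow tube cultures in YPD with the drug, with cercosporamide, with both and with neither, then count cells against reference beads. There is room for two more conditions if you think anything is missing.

Add staurosporine alone and with terbinafine, starting from 37.5 ng/mL staurosporine and 2 µg/mL terbinafine for 48 hours at 30°C. Cercosporamide could give you a false negative. In one clinical isolate in YPD, it enhances fluconazole and fenpropimorph but misses terbinafine, whereas staurosporine enhances all three ergosterol drugs. Laboratory PKC1 deletion strains are hypersensitive to terbinafine too. The inhibitor evidence comes from optical density, so compare both inhibitors in your counts, each normalized to its terbinafine-free tube. Staurosporine hits many kinases, so follow any enhancement with PKC1 genetics.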